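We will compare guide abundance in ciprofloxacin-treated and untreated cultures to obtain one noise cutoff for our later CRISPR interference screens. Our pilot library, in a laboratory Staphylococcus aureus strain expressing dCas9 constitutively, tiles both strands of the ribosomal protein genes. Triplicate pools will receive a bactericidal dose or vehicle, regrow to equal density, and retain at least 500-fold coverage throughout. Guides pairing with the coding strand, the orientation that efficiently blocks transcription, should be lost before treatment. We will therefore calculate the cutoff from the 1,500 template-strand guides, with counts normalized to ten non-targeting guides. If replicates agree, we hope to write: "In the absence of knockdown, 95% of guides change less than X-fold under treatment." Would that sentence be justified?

Triplicates and 500-fold coverage through the killing step should limit random loss of guides, and regrowth to equal density matches the cultures at harvest. What sequencing then registers is each strain's relative survival and regrowth. The spread among template-strand guides represents noise without knockdown only if those guides leave their cells unaffected.

That is doubtful here. Binding of dCas9 to the template strand blocks transcription inefficiently, but it can still cause partial repression, and near promoters either orientation can repress strongly. Ribosomal protein genes are especially sensitive targets because their output is closely tied to growth rate. Losing the strong guides before treatment would not show that the remainder are inert, since mildly repressed strains are just the ones that would persist.

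Would the vehicle comparison cancel a mild growth defect? It would not do so reliably. Ciprofloxacin killing depends on active growth and protein synthesis, so slower strains may survive better. Treated pools also need more doublings to reach the final density, which penalizes those same strains. There is no reason for these effects to balance for every guide. Both would recur in each pool, so replicates could agree closely while measuring real biology. The likely result is an inflated cutoff that hides modest hits in later screens.

The ten non-targeting guides cannot rescue this. Normalizing to them shifts the centre of the distribution without removing guide-specific effects, and ten are too few to establish where 95% of inert guides fall.

The sentence would therefore not be justified, even with excellent agreement between replicates. Add several hundred non-targeting guides to the pilot, carry them through the same treatment, and use them for both normalization and the cutoff. You can then write, "95% of non-targeting guides change less than X-fold under treatment."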